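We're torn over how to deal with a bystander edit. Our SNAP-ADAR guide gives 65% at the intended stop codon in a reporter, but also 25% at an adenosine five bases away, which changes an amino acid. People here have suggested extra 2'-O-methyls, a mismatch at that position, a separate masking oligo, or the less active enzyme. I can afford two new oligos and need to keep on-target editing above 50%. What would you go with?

I'd go with the 2'-O-methyls. Modifying the guide opposite a bystander usually suppresses it well, and five bases is far enough away that the target should be largely spared. For the first oligo, methylate the nucleotide opposite that adenosine and its two neighbors, leaving the three nucleotides facing the stop codon unmodified.

Spend the second on a G opposite the bystander, since ADAR edits A:G mismatches poorly. Avoid C, which would encourage editing. The mismatch can weaken a short guide, so add a couple of paired bases at the end if yours binds marginally. If that position is already methylated in your current guide, make the mismatch your first choice and keep the second oligo for a redesign that shifts the duplex off the bystander.

The less active enzyme could easily take you below 50%. A short masking oligo with your guide's chemistry would probably bind too briefly to protect the bystander, and one tight enough to stay put that close would likely block your guide too.

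Test the new guides beside the original at three doses, such as 2, 10 and 50 nM, because a lower dose sometimes cuts bystander editing more than target editing. Judge them by sequencing, counting reads with the stop edited and the bystander intact, since reporter signal may hide the amino acid change. If both help only partly, combine the two changes in your next order.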